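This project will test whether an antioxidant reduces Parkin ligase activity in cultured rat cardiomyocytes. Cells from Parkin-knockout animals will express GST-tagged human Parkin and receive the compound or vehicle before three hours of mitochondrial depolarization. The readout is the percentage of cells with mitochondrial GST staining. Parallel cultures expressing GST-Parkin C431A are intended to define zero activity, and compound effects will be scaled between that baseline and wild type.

Scaling to this baseline could make an inhibited ligase look active or leave almost no assay window. GST dimerizes, allowing even dead Parkin to accumulate through phospho-ubiquitin binding without the usual ubiquitination feedback. We will therefore measure compound effects with HA-tagged wild type, using HA-C431A as the baseline. Both GST versions will run alongside to reveal rescue by the tag, together with GST-C431A carrying A320R, which should lose recruitment because it binds phospho-ubiquitin poorly. Rescue is documented only for overexpression in one cell line, so these comparisons will check it in cardiomyocytes.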